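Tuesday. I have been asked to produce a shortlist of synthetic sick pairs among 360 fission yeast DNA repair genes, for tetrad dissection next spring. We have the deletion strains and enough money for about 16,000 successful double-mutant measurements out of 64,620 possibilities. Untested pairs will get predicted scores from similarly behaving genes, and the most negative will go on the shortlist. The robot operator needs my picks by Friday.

My shortlist depends on finding similar genes, which takes partners measured against both. Random picks would make that overlap shrink with coverage squared, leaving roughly 360 × 0.25², or 22. With three quarters missing, I will probably do better by drawing 46 reference genes at random and crossing each with every other gene. That costs 15,479 pairs and doubles the overlap. The approach hasn't helped in every lab, so I'll measure about 500 random pairs among the remaining genes, keep them out of all calculations, and check my predictions against them before ranking candidates.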